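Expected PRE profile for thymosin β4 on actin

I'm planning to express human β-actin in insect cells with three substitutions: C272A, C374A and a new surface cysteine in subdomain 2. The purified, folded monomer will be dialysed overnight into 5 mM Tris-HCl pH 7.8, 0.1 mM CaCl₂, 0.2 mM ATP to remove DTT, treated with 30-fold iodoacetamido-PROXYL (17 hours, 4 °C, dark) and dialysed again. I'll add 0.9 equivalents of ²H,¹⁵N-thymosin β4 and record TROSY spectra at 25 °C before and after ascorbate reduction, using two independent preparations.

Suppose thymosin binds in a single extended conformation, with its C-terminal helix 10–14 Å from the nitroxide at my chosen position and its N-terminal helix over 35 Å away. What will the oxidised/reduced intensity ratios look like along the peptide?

Your actin spends the first night losing DTT, but it stays cold, in low salt, and supplied with calcium and ATP. Those conditions keep it folded and monomeric, and its two most reactive native cysteines are already gone.

It then meets excess iodoacetamide reagent for 17 hours, which could label unintended sites. However, the remaining cysteines are largely buried in nucleotide-bound actin, and lysines react slowly at pH 7.8 and 4 °C. A false dip would need a substantial fraction labelled at one site near the peptide, whereas a few percent would generally cost only a few percent of intensity. Intact mass can confirm predominantly single labelling, and the second dialysis removes free reagent.

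Thymosin next encounters a slight excess of actin, so some could remain unbound. Assuming roughly 100 µM actin and micromolar affinity, over 90% binds. The remainder might leave small, sharp residual peaks, but would not erase the pattern. Once bound, its C-terminal amides experience added relaxation of roughly 150 to over 1,000 per second, while its N-terminal helix experiences less than one per second. Ascorbate removes that contribution, provided you match its pH to your weak buffer and let reduction finish.

You should see ratios of about 0.9–1.0 across the N-terminal helix, falling through the connecting segment as it comes within roughly 25 Å of the label, and reaching about 0–0.2 across the C-terminal helix. The closest peaks will vanish and reappear on reduction, so treat those as upper distance bounds.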